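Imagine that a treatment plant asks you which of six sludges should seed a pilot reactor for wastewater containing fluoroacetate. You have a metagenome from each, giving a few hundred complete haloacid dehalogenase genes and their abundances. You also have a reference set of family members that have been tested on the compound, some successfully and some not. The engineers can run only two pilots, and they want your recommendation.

Most people would begin by simulating the proteins and totaling the genes with tight halide pockets. But tight and loose pockets occur on both sides of the functional divide, so that total could favor a sludge full of dechlorinators. Counting a promising clade has the same weakness. Part of what determines specificity lies far from the substrate, notably in the C-terminal tail.

So get the gene assignments right before you add anything up. Align your genes' translations with the tested references, using structure as a guide and leaving the ends on. Turn each variable position into one-hot features, and train a thousand-tree random forest on the measured outcomes. Hide whole sequence clusters from it, and see whether it beats simply copying the nearest homolog's label.

If it holds up, sum the normalized abundances of genes scoring above roughly 0.8 in each sludge. Treat that as a tentative ordering. The classifier has seen little testing on new enzymes, and a gene that is present may be silent. Before committing either pilot, incubate the sludges with fluoroacetate and measure fluoride by ion chromatography.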